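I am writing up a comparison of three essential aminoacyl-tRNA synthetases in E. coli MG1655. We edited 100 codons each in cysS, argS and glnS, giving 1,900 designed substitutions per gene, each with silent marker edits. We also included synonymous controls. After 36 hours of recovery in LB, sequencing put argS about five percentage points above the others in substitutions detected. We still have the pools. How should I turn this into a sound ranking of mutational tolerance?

Hold the ranking until you have followed the pools through more growth. Cells with defective essential enzymes can remain detectable even after two days, possibly because spare enzyme capacity delays the damage. They disappear at gene-specific rates, so the lead for argS could simply reflect slower clearance. There is no established correction factor, which means you must measure the loss.

1. Record the fraction of designed synonymous edits detected after recovery as your editing coverage.
2. Expand each pool overnight and take a generation zero sample.
3. Split it into three cultures and dilute often enough to keep OD600 at or below 0.5. Carry about 1,000 edited cells per variant, or 1.9 million per transfer. If only a tenth are edited, that means 19 million cells.
4. Add up log2(final OD/starting OD) over the passages, and sequence at 5, 10 and 15 generations. Accept only reads with both the substitution and its silent markers.
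5. At comparable depth per variant, plot the fraction of edits below about ten reads against generations. Choose one endpoint at which all three curves have largely flattened. This is the decisive step, so go beyond 15 if any curve is still climbing. That starting figure rests on limited evidence.
6. Divide the substitutions present at that endpoint by 1,900. Rank these fractions and report how far each fell from its post-recovery value.

Extended growth can also remove slow but viable variants. For those with at least five starting reads, regress log frequency on generations with inverse Poisson variance weights, then subtract the modal slope. Label strongly negative survivors as impaired or still disappearing.

Finally, check that catalytic substitutions are depleted and that independently built libraries agree. Rebuild surprising survivors one at a time before calling them functional.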